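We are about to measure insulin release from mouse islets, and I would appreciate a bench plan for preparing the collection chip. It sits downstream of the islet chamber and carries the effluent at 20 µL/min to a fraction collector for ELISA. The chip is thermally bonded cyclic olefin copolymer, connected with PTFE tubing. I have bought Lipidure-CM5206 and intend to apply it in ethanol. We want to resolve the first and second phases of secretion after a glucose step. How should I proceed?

Go ahead with ethanol. The time to question that solvent is when the channels are PDMS, which can remain about as sticky after coating as it was beforehand. PDMS calls for 1:9 ethanol/chloroform by volume, where swelling probably fixes the chains into the surface. Your chip is a rigid cyclic olefin plastic, so that reason for changing does not apply. It tolerates ethanol well, whereas chloroform could damage it.

1. Check the assembled chip for leaks with water. Flush it with ethanol and dry it with filtered air or nitrogen.
2. Weigh 40 mg of polymer into a glass vial and add 10 mL absolute ethanol, which weighs about 7.9 g. This makes 0.5 wt%. Cap the vial and mix until everything has dissolved.
3. Disconnect the islet chamber. Fill the collection channel slowly, clearing any bubbles so that the liquid touches every wall.
4. Once the channel is fully wetted, push the solution out with air. Clear any pools at the ports, as they can dry into plugs.
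5. Leave the chip to dry under a dust cover with its ports open. Overnight is convenient, and a gentle gas stream helps with long channels.
6. Rinse with your perifusion buffer, reconnect the tubing and confirm the flow rate by weighing a timed fraction.
7. Run the normal recovery control for a new sampling line. Pump an insulin standard near your expected basal concentration at 20 µL/min, and divide the outlet concentration by the inlet concentration. Switch back to buffer and record the delay and washout time.
8. Attach the islet chamber, equilibrate in low glucose and collect baseline fractions. Apply the glucose step and sample about once a minute through the first phase, provided 20 µL is enough for your ELISA.

Subtract the transit delay from the collection times when you plot the secretion curve.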